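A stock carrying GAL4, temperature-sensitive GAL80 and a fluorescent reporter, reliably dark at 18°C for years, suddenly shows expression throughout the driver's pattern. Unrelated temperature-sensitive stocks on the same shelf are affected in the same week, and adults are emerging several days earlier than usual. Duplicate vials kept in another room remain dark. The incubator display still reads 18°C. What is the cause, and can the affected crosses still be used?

The incubator is almost certainly running warm despite its display, probably through a faulty sensor or failing cooling or circulation. Heat inactivates temperature-sensitive GAL80 and speeds development, and the unrelated stocks and dark duplicates rule out a genetic change.

Move everything to a verified 18°C incubator now. Put an independent thermometer in a vial of water on the affected shelf, and ideally log several shelves for 48 hours, since a single reading can miss intermittent spikes. If only that shelf is warm, look for blocked airflow or a nearby lamp. Otherwise, check the fan and for iced coils, and arrange a service.

The stocks remain usable, because GAL80 repression returns at 18°C. The parents can also be flipped onto fresh food, provided they're still fertile and weren't expressing anything harmful. However, don't use the exposed progeny for experiments that depend on keeping GAL4 off until a chosen time. They have had an uncontrolled induction, and developmental effects can persist after the reporter fades. They're still fine for breeding, or for work where timing and temperature don't matter.

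Restart the critical crosses from the duplicates, allowing about three weeks at 18°C, and check that the progeny are dark before shifting them. Flag data from the past few weeks too, since the early emergence suggests the warming began before you noticed it.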